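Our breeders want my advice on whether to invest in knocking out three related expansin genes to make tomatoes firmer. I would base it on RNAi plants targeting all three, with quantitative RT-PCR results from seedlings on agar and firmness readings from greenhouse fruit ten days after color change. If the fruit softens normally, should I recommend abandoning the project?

The RNA would come from seedlings, but firmness comes from ripe fruit. In the fungus Botrytis cinerea, a construct silencing five xylanases in culture leaves two overexpressed during leaf infection. Whether tomato's own genes escape similarly is an open question, but that would make soft fruit a false reason to quit.

I'll sample fruit when firmness is read, in biological triplicate, with primers outside the construct. Each expansin gets normalized to stable references and divided by its level in equally ripe control fruit.

If any remains unsuppressed, I won't recommend cancellation on this evidence.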